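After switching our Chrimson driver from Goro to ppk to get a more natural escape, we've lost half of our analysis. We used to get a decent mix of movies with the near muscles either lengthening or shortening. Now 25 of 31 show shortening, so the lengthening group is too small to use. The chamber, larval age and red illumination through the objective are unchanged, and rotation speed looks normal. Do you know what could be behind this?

Most likely your light has become a directional stimulus. Goro neurons sit downstream in the nerve cord, so activating them probably gives little information about side. The ppk neurons tile the body wall, and those nearest the objective probably get more light. Larvae roll toward the side receiving nociceptive input, so you mostly catch the near muscles shortening into the bend while lengthening happens out of view. This can happen even with an even mix of clockwise and counterclockwise rolls, so score direction and visible phase separately.

The light gradient explanation is unproven, so test it by lighting about ten larvae from the opposite side with a red LED, around 620 to 660 nm, at similar intensity at the sample. Keep any blue imaging light low, since it also activates Chrimson. If the near muscles now mostly lengthen, you have both the explanation and your missing group. You can then alternate sides, or try balancing the light from both to recover a mix. Record the illumination side, since it could be confounded with your two groups.

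If the bias doesn't move, check whether ppk larvae hunch before rolling, which could make you score an initial contraction as shortening. Scoring only once the tracheae start rotating will separate the two. Also check whether lengthening movies are being rejected more often for poor focus.

Failing that, use Goro for this comparison and analyse it separately. At your current rate, you'd need about five ppk movies for each lengthening one.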